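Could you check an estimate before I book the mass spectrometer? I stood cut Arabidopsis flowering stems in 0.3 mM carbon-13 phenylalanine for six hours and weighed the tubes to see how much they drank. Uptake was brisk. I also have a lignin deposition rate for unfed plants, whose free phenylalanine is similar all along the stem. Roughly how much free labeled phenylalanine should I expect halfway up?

Plan for only a few nmol/g fresh weight, roughly 20–30 times less than in the bottom 2 cm. The lignifying base meets the solution first and appears to capture much of the phenylalanine, however uniform the native pools are.

Subtracting your lignin rate from uptake could overshoot a hundredfold. Feeding seems to accelerate consumption, and untraced label need not be free phenylalanine.

Instead, measure the basal labeled concentration and divide by about 20. That ratio has been checked under few conditions, so confirm it on consecutive 2 cm segments first.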